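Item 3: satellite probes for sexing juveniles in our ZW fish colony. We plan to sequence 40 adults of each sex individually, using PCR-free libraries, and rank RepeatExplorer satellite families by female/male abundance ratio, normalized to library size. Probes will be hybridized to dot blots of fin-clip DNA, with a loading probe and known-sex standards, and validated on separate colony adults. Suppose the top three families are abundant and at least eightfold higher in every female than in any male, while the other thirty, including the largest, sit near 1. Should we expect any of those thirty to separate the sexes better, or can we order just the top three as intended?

An eightfold gap between the lowest female and the highest male is large beside the errors of a dot blot. Even if loading correction left a twofold error in each spot, acting in the worst direction for both fish, the closest pair would still differ twofold. The three families are also abundant, so a fin clip should supply ample signal above membrane background.

For the other thirty, a probe reports roughly the total amount of its family, and that total is nearly equal between the sexes. A ratio of 1.1 could be statistically convincing across eighty fish, yet a ten percent difference would disappear into ordinary spotting and hybridization variation. Size does not rescue the largest family. It might carry many extra copies on the W, but they would sit on a much greater shared amount and give two similarly dark spots. A W-specific variant could also be hiding within one of these families, although exploiting it would mean developing a more selective assay to do a job that three candidates already appear to do.

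Could the ranking itself mislead me? If the W makes the female genome a few percent larger or smaller, normalizing to library size shifts the ratios by a few percent, which is negligible against eightfold. Thirty families sitting near 1 also argue against any general skew. PCR-free libraries remove the main source of amplification bias, and individual sequencing shows that a few exceptional females are not carrying the average. With forty of each sex and no overlap, a common polymorphism that confuses the sexes in this colony is unlikely.

What remains is the transfer from read counts to hybridization, where cross-reaction with related repeats could narrow the gap. The known-sex standards and validation on separate adults already test that, and since inherited copy number should be essentially the same in juveniles, the result should carry over to them.

I would not expect any of the thirty to separate the sexes better. Order the top three as intended.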